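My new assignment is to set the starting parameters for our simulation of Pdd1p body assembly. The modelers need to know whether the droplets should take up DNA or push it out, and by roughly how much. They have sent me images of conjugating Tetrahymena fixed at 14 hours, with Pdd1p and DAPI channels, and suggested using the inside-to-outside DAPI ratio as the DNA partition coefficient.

That ratio could make the model run backward. These bodies are faint in DAPI but blaze with an anti-DNA antibody, so they probably accumulate DNA. I have no established correction factor, and with the mechanism unknown I cannot trust a replacement dye untested.

I will request anti-double-stranded-DNA staining with a DNase control, plus in situ hybridization to locate eliminated repeats. Within Pdd1p outlines, I will calculate (body mean − background) / (nucleoplasm mean − background). This measures staining rather than concentration, so I will provisionally model DNA uptake and explore a range of coefficients.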